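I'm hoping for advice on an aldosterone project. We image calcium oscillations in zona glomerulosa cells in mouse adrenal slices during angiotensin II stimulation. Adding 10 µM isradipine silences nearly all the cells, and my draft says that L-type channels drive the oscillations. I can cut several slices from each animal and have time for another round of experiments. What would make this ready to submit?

The priority is to test that attribution. Glomerulosa cells have T-type channels as well as L-type channels, including Cav1.3, and 10 µM isradipine can inhibit both families. Simply changing drugs could mislead you in the other direction, because Cav1.3 is comparatively resistant to dihydropyridines. In mouse renal pelvis, isradipine and nicardipine can yield contradictory answers, though you will need to check whether that carries over to adrenal tissue.

Share each animal's slices among isradipine, nicardipine, the selective T-type antagonist TTA-A2 and a parallel vehicle control, keeping angiotensin II constant. Cover 1 nM to 10 µM in log steps. Let each step soak in for ten minutes, then collect five minutes of data. Plot event frequency and amplitude against concentration, counting mice as replicates.

Your draft gains support if both dihydropyridines act in the submicromolar range. Should only isradipine act, describe the oscillations as sensitive to that drug and offer Cav1.3 block, T-type block or both as explanations. Inhibition by TTA-A2 supports T-type participation but cannot reveal how isradipine acted. A claim about a particular subtype needs something like cell-specific deletion.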